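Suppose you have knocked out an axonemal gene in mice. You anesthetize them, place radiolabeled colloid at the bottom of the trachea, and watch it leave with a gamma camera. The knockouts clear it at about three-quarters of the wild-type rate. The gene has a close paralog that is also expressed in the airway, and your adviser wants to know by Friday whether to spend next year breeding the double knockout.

The usual move is to read the remaining clearance as remaining ciliary function and credit the paralog. But these mice were breathing, and exhaled air alone can deliver around 80% of normal clearance. Your single knockout may have no ciliary transport left to lose. Nor can you deduct a fixed airflow background, since airflow matters mainly once cilia fail.

So before breeding anything, give both genotypes a ketamine/xylazine overdose and confirm death. With the bodies level at 37°C, immediately deposit tracer near the bifurcation and image for 15 minutes. Fit percent cleared over roughly the first five minutes, then take 100 × knockout slope/wild-type slope.

If that is near zero, there is no residual transport for a paralog to explain. If substantial transport persists, redundancy becomes worth testing.

The airflow effect has not been consistent between laboratories, so test it in yours. After death, wild types should keep most of their live rate, while a known immotile line should barely clear. On Friday, ask for that experiment.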